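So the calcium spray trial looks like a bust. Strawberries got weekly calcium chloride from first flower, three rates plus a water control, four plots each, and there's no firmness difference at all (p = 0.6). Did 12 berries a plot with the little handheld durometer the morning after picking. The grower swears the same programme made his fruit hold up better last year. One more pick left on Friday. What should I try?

Use Friday's pick for a storage test. Holding up better probably means less rot and leakage after several days, which a durometer reading the next morning would miss.

1. Pick 40 to 50 sound berries per plot, matched for colour and size, into coded punnets so you can score blind.
2. Test 15 that day, ideally on a borrowed texture analyser with a 3 mm probe at 1 mm/s to 5 mm deep, since handheld readings are noisy on soft fruit. Otherwise, have one person take two durometer readings per berry.
3. Weigh the rest and copy the grower's handling, or use three days at 4 °C followed by two at room temperature.
4. Score rot, leakage and percentage marketable on Monday, Tuesday and Wednesday, then reweigh and test firmness. If fruit is short, prioritise these stored punnets.
5. Analyse plot means, with any blocks, and test for a trend with rate. Choose percentage marketable on Wednesday as your main outcome now.

There may really be no effect, as calcium sprays give inconsistent results in strawberry, and unless the grower left an unsprayed strip, he may just have had a good year. Send washed fruit from the control and top rate plots for calcium analysis to see whether any got in, and report confidence intervals, because four plots can miss a modest benefit.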